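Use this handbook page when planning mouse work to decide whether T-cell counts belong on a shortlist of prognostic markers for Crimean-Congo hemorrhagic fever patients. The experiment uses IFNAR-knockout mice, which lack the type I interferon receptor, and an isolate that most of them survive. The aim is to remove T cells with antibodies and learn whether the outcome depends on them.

1. Start matched isotype, anti-CD4, anti-CD8 and combined groups together. With at least one isolate, either single depletion kills most of these mice while the combination kills fewer, so combined survival alone could eliminate a useful candidate.
2. Weigh daily and assay survivors' liver and spleen around day 21. Double depletion delays recovery and leaves more viral RNA.
3. Check your own survival ranking and repeat any reversal, since laboratories report different patterns.
4. Shortlist for testing in patients any subset whose removal worsens survival, recovery or clearance against isotype.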